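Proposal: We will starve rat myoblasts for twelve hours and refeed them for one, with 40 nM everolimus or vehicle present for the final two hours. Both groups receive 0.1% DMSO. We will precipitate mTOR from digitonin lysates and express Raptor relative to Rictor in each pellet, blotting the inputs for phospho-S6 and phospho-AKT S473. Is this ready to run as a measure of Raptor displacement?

Review: Solvent effects need not worry us, since DMSO is matched. My concern is that the denominator is trusted because the drug spares its activity, whereas the assay measures binding. Output in a living cell and survival of a complex through extraction can change independently.

Here, any fall in Rictor would shrink the apparent loss of Raptor, and equal falls would suggest that nothing had happened. In mouse fibroblasts, two hours of everolimus lowers both partners in mTOR precipitates while phospho-AKT stays level. Nobody knows why, and in myoblasts it remains a suspicion, but your input blots cannot exclude it.

Please revise before starting. Divide each partner by precipitated mTOR, then divide the drug ratio by the vehicle ratio, using at least four matched biological replicates. That will test whether Rictor moves in these cells. If it falls while phospho-AKT holds, report reduced recoverable association.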